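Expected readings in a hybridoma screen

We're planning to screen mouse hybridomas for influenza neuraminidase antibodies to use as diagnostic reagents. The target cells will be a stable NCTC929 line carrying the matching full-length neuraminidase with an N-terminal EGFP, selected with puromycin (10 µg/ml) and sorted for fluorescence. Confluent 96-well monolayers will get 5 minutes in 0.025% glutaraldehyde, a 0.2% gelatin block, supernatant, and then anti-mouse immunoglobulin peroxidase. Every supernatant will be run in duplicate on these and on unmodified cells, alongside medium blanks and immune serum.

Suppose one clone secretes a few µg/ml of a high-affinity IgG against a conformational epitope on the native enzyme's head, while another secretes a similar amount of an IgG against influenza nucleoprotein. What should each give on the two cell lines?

The neuraminidase clone should give a strong signal on the transfected cells and a reading near the medium blank on unmodified cells. The nucleoprotein clone should read near the blank on both.

Full-length neuraminidase reaches the plasma membrane and forms tetramers without other viral proteins, so the transfected monolayer will present its heads to the supernatant. A few µg/ml of IgG is roughly 20 nM, enough for an antibody with nanomolar or better affinity to occupy most accessible sites. Five minutes in 0.025% glutaraldehyde is a light fixation that holds the cells in place while generally preserving conformational surface epitopes.

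Since the first antibody needs a native head, it is reasonable to ask whether EGFP could spoil folding or assembly. To do so, it would have to disturb the head or prevent the protein from reaching the surface. Neuraminidase is a type II membrane protein, with its short N-terminal tail in the cytoplasm. The tag therefore sits across the membrane from the head, which folds in the lumen of the endoplasmic reticulum at the far end of the stalk. Even a modest loss of surface delivery would only lower a positive reading, leaving it well above that on unmodified cells. The tag is unlikely to change the result.

The nucleoprotein antibody has nothing to bind, because neither line is infected or carries that gene. These fibroblasts also make no immunoglobulin for the anti-mouse conjugate to detect, and any slight nonspecific sticking should be similar on both lines.

Immune serum containing neuraminidase antibodies should read clearly higher on the transfectants, though its background may exceed that of the supernatants. You would pick the first clone for expansion and subcloning, and score the second as negative.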